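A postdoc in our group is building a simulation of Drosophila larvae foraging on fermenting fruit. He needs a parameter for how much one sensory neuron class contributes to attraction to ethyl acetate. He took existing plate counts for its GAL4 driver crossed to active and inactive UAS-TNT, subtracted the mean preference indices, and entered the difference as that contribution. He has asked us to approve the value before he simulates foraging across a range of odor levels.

The value is not ready to use. It combines the effect of silencing with any effect of merely carrying the active TNT strain, which can apparently depress attraction without GAL4. This can occur in backcrossed stocks and at doses that attract wild type maximally. The simulation could therefore give substantial weight to neurons that contribute nothing.

He cannot borrow a correction factor. The effect is known from only one odorant and assay and has no established general size, so he should obtain the parameter as follows.

1. He should repeat his crosses and add each TNT line crossed to the background strain.

2. He should test the two driverless groups and driver with inactive TNT over an ethyl acetate series. The working dose is the lowest at which all three show strong, comparable attraction, chosen before he sees silenced larvae. The old dose will do if the controls behave normally there.

3. He should run the four genotypes concurrently, using roughly 20 plates of 50 larvae apiece, and compute (O − S)/(O + S) from each plate's odor and solvent counts.

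4. He should fit a two-way ANOVA for driver presence and TNT form. Post-hoc tests must separate silenced larvae from both driver with inactive TNT and active TNT alone. Otherwise these data do not establish a contribution.

5. He should calculate (driver with active − driver with inactive) − (active alone − inactive alone). A negative value is attraction lost specifically through silencing, and he should run the simulation across its confidence interval.

6. He should confirm that an unrelated driver with active TNT spares attraction and, if possible, compare a receptor mutant.

Even the new value belongs to one concentration. Different pathways may support equal attraction at different doses, so other odor levels need their own controlled measurements or must be labeled as assumptions.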